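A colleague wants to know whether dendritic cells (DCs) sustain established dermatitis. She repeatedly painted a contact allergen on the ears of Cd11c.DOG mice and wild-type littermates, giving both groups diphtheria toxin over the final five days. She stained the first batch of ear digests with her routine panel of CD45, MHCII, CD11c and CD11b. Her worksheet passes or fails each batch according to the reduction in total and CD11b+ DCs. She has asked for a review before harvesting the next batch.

The worksheet could reject a successful experiment. When CD11c-directed depletion is repeated during inflammation, CD64+ inflammatory DCs can become more numerous than in controls while conventional DCs disappear. Both of her gates contain these inflammatory cells, so neither total need fall. This behaviour is known from one lung allergy model, and she will have to check whether skin shares it.

The essential change is to pass or fail batches on resolved conventional subsets. She should proceed as follows.

1. Keep the painted, toxin-treated littermates as controls, and add counting beads to obtain cells per ear.
2. Extend the panel with XCR1, Mgl2, CD26 and CD64. Separate Langerhans cells and macrophages using additional markers in combination. A blanket CD64 exclusion would discard the inflammatory DCs she needs to count.
3. Identify XCR1+ cDC1s, then separate the CD11b+ cells into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. Find the Mgl2+ cDC2s using inflamed control ears to set the threshold, as inflammatory cells can be dimly positive.
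4. Enter 1 − (mean transgenic count / mean control count) for every subset, and graph numbers and proportions next to the totals.
5. Reconcile each total with the summed changes in its non-overlapping subsets, including unassigned cells. Conventional losses balanced by inflammatory gains would demonstrate masking.
6. Verify toxin activity in cDC1s and plasmacytoid DCs, and take a lung to check alveolar macrophages. If these populations survive, she should troubleshoot the dosing.

If the conventional subsets fall, the batch is usable even with flat totals, and she should describe it as having altered DC composition, noting any macrophage loss. Any type 17 claim should rest on T cell IL-17, because toxin raises neutrophils in this strain. Attributing dermatitis to one subset would require a narrower model, such as Mgl2-DTR, together with draining node counts. The first batch's four markers cannot settle the question.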